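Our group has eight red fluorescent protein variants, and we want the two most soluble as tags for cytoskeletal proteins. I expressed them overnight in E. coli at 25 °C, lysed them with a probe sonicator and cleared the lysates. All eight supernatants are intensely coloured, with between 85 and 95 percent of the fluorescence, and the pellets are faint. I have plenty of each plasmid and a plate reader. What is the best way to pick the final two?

Repeat the extraction with the mild detergent reagent B-PER, leave out sonication, and rank by the fraction extracted. A fluorescent protein can be bright while aggregated, and sonication can carry that material into the supernatant, probably as fragments too small to pellet. Your similar scores could conceal real differences, so record them as "extractable by sonication, solubility undetermined."

1. Grow replicate cultures with matched temperature, maturation time and freezing history. Include mEGFP, empty vector and, if available, a known aggregator.
2. Weigh the pellets and add 4 mL of B-PER per gram of wet cells. Vortex gently until smooth, avoiding bubbles.
3. Rock for 15 minutes at room temperature. If any lysate is too viscous, add nuclease to all of them.
4. Set aside some total lysate and spin the remainder at more than 20,000 × g for 10 minutes.
5. Remove the supernatant and resuspend the pellet in B-PER to the same volume.
6. Measure fluorescence in the supernatant (S) and pellet (P), subtracting the empty-vector background and diluting into the linear range. Rank by S/(S + P), and confirm that S + P roughly equals the total.

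Intact cells also leave a bright pellet. If mEGFP extracts poorly, improve lysis for every sample, for example with a freeze-thaw cycle. Count gaps smaller than the variation between cultures as ties, and compare fractions by SDS-PAGE to find dark, misfolded protein.

This advice rests on practical experience, the size of the bias is unknown, and other labs' results are mixed. Check it by splitting a few cultures between the two lysis methods. If mEGFP extracts fully with both, suspect aggregation in any variant that extracts well only with sonication.

Good extraction does not prove that a tag is monomeric. Examine your finalists by size-exclusion chromatography, ideally with light scattering, then in mammalian cells with the organized smooth endoplasmic reticulum assay and your cytoskeletal fusions.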